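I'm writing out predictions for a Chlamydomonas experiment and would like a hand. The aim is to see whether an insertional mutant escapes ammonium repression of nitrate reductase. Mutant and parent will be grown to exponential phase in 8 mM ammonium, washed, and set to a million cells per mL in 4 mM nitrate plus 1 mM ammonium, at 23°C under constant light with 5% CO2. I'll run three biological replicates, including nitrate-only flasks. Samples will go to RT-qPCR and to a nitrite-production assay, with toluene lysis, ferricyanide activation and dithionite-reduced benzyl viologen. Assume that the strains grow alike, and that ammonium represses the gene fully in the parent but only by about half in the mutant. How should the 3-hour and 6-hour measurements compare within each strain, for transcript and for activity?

Let's first check that the repressor lasts, because a mutant that exhausted its ammonium sooner would look insensitive. At roughly 3–5 pg nitrogen per cell, a million cells per mL contain about 0.2–0.35 mM nitrogen. With a doubling time near eight hours, six hours of growth needs roughly 0.15–0.25 mM. Even doubling that leaves about half our ammonium, and these cells start nitrogen-replete. The mutant would need several times the expected consumption to run out, which is unlikely when the strains grow alike. Measuring ammonium in the final supernatant would confirm that cheaply.

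Next we separate the two clocks. The transcript appears within tens of minutes and turns over quickly, so by three hours it reflects the current balance of nitrate induction and repression. It may already have passed an early peak as assimilation feeds back. The enzyme starts near zero after growth in ammonium and accumulates more slowly. Could reversible inactivation hide that accumulation? Ferricyanide reactivates the enzyme and reduced benzyl viologen supplies electrons directly, so our assay should approximate the amount of competent enzyme, regardless of its activity inside the cell.

For the parent, we predict transcript and activity near background at both three and six hours, with no meaningful rise. For the mutant, we predict clear transcript at both times, roughly half its time-matched nitrate-only level, with the six-hour value similar to or somewhat below the three-hour value. Its activity should be detectable at three hours and probably higher at six, perhaps up to about double as a rough estimate, or less if it is approaching a plateau. The nitrate-only flasks of both strains should show similar timing at higher levels. Ammonium should remain repressive throughout, so the difference between strains should persist at both samplings.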